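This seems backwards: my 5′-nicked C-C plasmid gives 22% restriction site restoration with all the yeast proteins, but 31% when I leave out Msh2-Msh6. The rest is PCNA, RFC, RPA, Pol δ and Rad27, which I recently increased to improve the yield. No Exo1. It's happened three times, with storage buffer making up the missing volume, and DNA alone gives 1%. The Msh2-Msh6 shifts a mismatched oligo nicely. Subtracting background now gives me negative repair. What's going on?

Most likely you're measuring nick translation, which Msh2-Msh6 suppresses. Pol δ displaces the strand ahead of the 5′ nick, Rad27 cuts the flaps, and together they run through the mismatch and restore the site without anything having recognized it. Extra Rad27 makes that more efficient. Yeast Msh2-Msh6 restrains displacement by binding PCNA, so leaving it out raises the background.

The minus Msh2-Msh6 value therefore isn't a background you can subtract. Report both numbers alongside the 1% DNA control, and test mismatch dependence with Msh2-Msh6(F337A), which is defective in mismatch binding but still suppresses displacement. Whatever part of your 22% disappears with the mutant is mismatch-dependent repair. It may be modest, since Msh2-Msh6 recognizes C-C poorly, and a good shift with a different mismatch says little about this substrate.

Next time, leave out Msh2-Msh6 and titrate Rad27 through zero, your old concentration and the current one, with a no Pol δ control. If restoration rises with Rad27 and needs Pol δ, you have your explanation. If it stays high without Rad27, Pol δ is displacing enough strand on its own or a prep carries a nuclease. Lower Pol δ first, then check each protein on nicked DNA for degradation.

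Then try a G-T or single-nucleotide insertion substrate alongside C-C. Run both with wild type and F337A, taking samples at about 5, 10, 20 and 40 minutes, since late points let the background catch up. Choose the Rad27 and Pol δ levels that give the best stimulation over F337A with only a few percent background, even if the yield falls. Check the total salt too, including what the proteins contribute, and try 100 to 150 mM, since low salt favors strand displacement.

If the window is still narrow, move the nick several hundred bases farther from the mismatch, so less nick translation reaches it. Unless you specifically want the Exo1-independent pathway, the simplest fallback is to replace Rad27 with Exo1, which also makes a good positive control for your Msh2-Msh6.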